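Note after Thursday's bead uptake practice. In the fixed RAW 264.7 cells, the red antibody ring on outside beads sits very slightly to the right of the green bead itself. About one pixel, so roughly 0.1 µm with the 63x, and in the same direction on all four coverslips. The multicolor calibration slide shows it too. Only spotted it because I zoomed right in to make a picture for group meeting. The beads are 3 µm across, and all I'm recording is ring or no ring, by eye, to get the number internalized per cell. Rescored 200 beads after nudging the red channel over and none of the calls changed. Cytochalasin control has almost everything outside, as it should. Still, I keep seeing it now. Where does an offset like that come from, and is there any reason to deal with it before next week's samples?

There's no reason to fix this before next week. The offset is about a thirtieth of a bead's diameter, correcting it changed none of 200 calls, and the cytochalasin control behaves as it should.

Since the calibration slide shows it too, it comes from the microscope. A constant shift in one direction usually means a tiny difference in the angle of the filters or dichroics between channels. Lateral chromatic aberration can also contribute, although that tends to grow toward the edges of the field. Either way, one pixel at 63x is ordinary, and it would only matter if I started measuring fine colocalization or distances between colors.

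I'll keep the same settings and score ring or no ring as planned. If it bothers me in the group meeting picture, I can shift the red channel on a copy and say so in the caption.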